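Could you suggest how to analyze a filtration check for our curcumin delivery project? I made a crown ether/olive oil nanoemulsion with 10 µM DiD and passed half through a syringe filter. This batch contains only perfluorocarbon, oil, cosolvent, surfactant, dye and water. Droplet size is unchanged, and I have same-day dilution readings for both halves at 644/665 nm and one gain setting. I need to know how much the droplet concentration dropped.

You can compare the fluorescence directly. Unequal brightness becomes a concern when a drug shares droplets with the reporter, as when curcumin dims DiD despite their distant spectra. Your batch contains no drug, and both halves come from the same preparation, so that concern does not apply.

Subtract the blank, fit each dilution series over its linear range, and divide the filtered slope by the unfiltered slope. One minus that ratio, multiplied by 100, estimates the percentage drop in labeled droplet concentration. Keep DiD for this check, with no drug correction.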